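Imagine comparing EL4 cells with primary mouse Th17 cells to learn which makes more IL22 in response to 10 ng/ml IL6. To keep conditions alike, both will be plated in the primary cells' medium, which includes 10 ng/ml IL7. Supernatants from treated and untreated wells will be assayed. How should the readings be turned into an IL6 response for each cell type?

Start with what a well contains. Its IL22 reflects both cell number and output per cell, so define y as concentration × volume ÷ viable cells. Let b be basal output, p the effect of IL6 alone, q that of IL7 alone and r any extra requiring both.

- Vehicle gives y = b.
- IL6 gives y = b + p.
- IL7 gives y = b + q.
- Both give y = b + p + q + r.

The shared medium supplies only the last two conditions, whose difference is p + r. In EL4 cells, IL7 induces no IL22 alone but increases the response to IL6, so q is zero while r is positive. The value of r in Th17 cells has yet to be pinned down, so sharing a medium does not guarantee that it cancels between cell types.

To separate the terms, wash each population and run all four conditions, using 10 ng/ml of each cytokine. Include a positive control for IL22 induction with and without IL7. EL4 cells should stay healthy without IL7 and respond to 50 ng/ml IL6 alone. At 24 and 48 hours, count viable cells and use a calibrated ELISA, since a nonlinear readout can create a false r. IL6 minus vehicle gives p, both minus IL7 gives p + r, and the gap between them is r.

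Why does IL7 raise the EL4 response? It is doing more than preventing death, since these cells grow without it. Whether an increase in their number plays a part is unresolved, which is one reason to count them.

Where cells stay healthy and r is indistinguishable from zero, use per-cell baseline subtraction at that dose. Where r is positive, report both arms. If the Th17 cells cannot do without IL7, retain it and present the comparison as conditional on IL7.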